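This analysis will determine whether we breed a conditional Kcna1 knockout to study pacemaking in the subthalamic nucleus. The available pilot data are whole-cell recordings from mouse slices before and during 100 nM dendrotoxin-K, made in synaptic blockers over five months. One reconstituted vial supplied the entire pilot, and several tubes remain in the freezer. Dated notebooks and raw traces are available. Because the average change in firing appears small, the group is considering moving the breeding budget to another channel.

The breeding decision will wait until toxin activity is established, because frozen dendrotoxin may fade within weeks and make a useful target look irrelevant.

We will plot each cell's effect against days since reconstitution and flag recordings beyond 28 days. This cutoff has limited support, so a direct test will override it. We will perfuse leftover toxin through the original rig and look for increased spontaneous inhibitory currents in Purkinje cells. A clear response will support retaining the flagged recordings. Otherwise, we will replace them using fresh, verified toxin, since the loss cannot be dated.

Rate will be measured without injected current. Threshold will be read at 10 V/s from at least 50 peak-aligned spikes per condition, at matched interspike voltage, because depolarization can mask a fall of only 1.5 to 4 mV. We will collect matched recordings if none exist.

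We will drop the target on these grounds only if active toxin gives confidence intervals excluding a 1.5 mV threshold fall and a 15 percent rate increase. An unverified or imprecise null will leave the decision open.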